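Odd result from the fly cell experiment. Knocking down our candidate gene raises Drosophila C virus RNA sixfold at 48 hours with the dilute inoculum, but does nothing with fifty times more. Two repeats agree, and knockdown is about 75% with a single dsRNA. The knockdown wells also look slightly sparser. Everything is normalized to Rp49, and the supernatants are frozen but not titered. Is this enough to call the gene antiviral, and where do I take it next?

Not yet, though it's a promising candidate. The dose dependence is plausible, since modest restriction compounds over several rounds of spread, while the high dose may have plateaued by 48 hours. The bigger worries are an off-target effect from the single dsRNA and the sparser wells. Fewer cells means more virus per cell, and falling Rp49 in unhealthy cells could inflate the ratio.

Start with what you have. Check the raw Ct values at equal RNA input: sixfold is about 2.6 cycles, so see whether DCV or Rp49 moved. Then titer the supernatants by TCID50. More infectious virus from fewer cells would be encouraging.

Next, run three independent repeats with a second, nonoverlapping dsRNA, using GFP dsRNA as the negative control and Argonaute 2 or Dicer-2 as the positive. Count and reseed after knockdown so densities match at infection, add a second reference gene, and follow viability in uninfected wells. Sample both doses at about 0, 8, 12, 24 and 48 hours. An early difference at high dose suggests entry or replication, while one confined to the low dose suggests spread or a saturable defense.

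If both dsRNAs raise titers in healthy cells, I'd call it antiviral in culture. Rescue with an RNAi-resistant construct would clinch that, followed by survival and viral load in mutant or knockdown flies free of Wolbachia.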